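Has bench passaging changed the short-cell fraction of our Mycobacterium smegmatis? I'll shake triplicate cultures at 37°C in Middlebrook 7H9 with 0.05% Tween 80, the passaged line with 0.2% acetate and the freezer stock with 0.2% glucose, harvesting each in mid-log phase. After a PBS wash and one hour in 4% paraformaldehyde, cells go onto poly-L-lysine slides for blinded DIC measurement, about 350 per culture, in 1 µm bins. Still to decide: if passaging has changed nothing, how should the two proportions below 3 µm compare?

Your two cultures differ in carbon source as well as history, and that matters for length. Acetate is assimilated through the glyoxylate shunt and requires gluconeogenesis, while its consumption also raises the pH. Mycobacterial growth rate and size at division respond to carbon source, and acetate generally gives smaller cells. Harvesting both at mid-log does not remove this difference. Because 3 µm lies in the lower tail, a small shift is enough: as a rough illustration, lowering the mean from 4.5 to 4 µm, with a standard deviation of 1 µm, raises the short fraction from 7% to 16%.

The shared materials are less worrying. Tween 80 supplies oleate as well as dispersing clumps, but both cultures get it, and it will not make their metabolism equivalent. Washing in PBS can encourage clumping, paraformaldehyde can shrink cells slightly, and poly-L-lysine may retain some cells better than others. These steps and DIC edge blur could shift the absolute percentages, but should affect both lines similarly. Your bins are fine provided one boundary falls at 3 µm.

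So you should not expect equal proportions even if passaging has changed nothing. The acetate-grown passaged line will most likely have more cells below 3 µm, by an amount that needs measuring, and this would mimic a passaging effect. Grow both lines on the same carbon source for several generations and harvest at matched density, ideally running both on glucose and both on acetate. Only within one medium should unchanged lines agree.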